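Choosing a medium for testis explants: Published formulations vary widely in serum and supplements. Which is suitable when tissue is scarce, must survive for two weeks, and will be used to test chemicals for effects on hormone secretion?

My default would be phenol red-free alpha-MEM with 10% KnockOut Serum Replacement and antibiotics. It is well established for prolonged rodent testis culture, has also been used with human tissue, and avoids the variable hormone content of fetal bovine serum. Grow pieces of about 1 mm³ at the air-liquid interface, changing medium every 48 hours, at 34 °C for postnatal tissue or 37 °C for fetal tissue. For most tissue, include hCG, starting around 0.1 IU/mL, to sustain testosterone output.

The drawback is that serum replacement is rich in albumin, which binds lipophilic chemicals and can make them appear less potent. Use one lot throughout, and measure free concentrations if potency matters.

For strongly bound chemicals, DMEM/F12 with insulin, transferrin, selenium and about 0.1% BSA is a better option, although survival over two weeks is less assured. For human fetal tissue, supplemented alpha-MEM with 10% fetal bovine serum has a good record and is the fallback if viability disappoints. Charcoal-stripped serum reduces the steroid background. Human fetal testis in serum makes enough testosterone unstimulated, so keep hCG to a separate arm, as it can mask suppression by ketoconazole. This may not hold in every lab, so check suppression with and without hCG in your pilot.

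Before testing chemicals, run one full-length pilot with vehicle and 1 µM ketoconazole, checking secretion at each change and histology at the end. Adult tissue often loses germ cells by then even while secretion continues. Assay unused complete medium too, and keep each well's first collection as its untreated baseline, which makes scarce tissue go further.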